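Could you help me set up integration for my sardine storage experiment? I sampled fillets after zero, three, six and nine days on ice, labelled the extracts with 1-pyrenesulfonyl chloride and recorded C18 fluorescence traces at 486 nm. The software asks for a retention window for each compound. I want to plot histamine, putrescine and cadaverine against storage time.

Your traces arise when amines acquire two pyrenes and emit as excimers. Linear amines each make one peak, but doubly labelled histamine can make three, minutes apart, so one window would miss signal.

This pattern is not widely verified, so first run histamine alone at several concentrations beside a reagent blank. Across the whole gradient, give a window to every excimer peak that grows with concentration. Sum those areas for both standards and sardines. Resolve the last peak from cadaverine, just ahead of it, to at least 1.5, or accumulating histamine could masquerade as cadaverine.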